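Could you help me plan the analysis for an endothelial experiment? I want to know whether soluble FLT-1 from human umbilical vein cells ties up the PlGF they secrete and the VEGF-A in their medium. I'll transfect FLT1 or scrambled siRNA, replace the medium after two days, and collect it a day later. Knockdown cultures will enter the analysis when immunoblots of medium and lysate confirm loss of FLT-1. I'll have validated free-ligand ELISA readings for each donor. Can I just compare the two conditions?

Yes, you can. I would ask for more if you were relying on an antibody to strip the receptor. With mouse FLT-1-Fc on plates, an antibody can reduce the signal from preloaded VEGF-A without touching that from PlGF-2, so antibody experiments need evidence of release for each ligand. You are removing the receptor and verifying that the protein is gone, which makes that evidence unnecessary.

1. Use the same medium batch, volume and collection time for both conditions, and check that viable cell numbers are similar.
2. Put each donor's paired samples on the same ELISA plate, with unused medium as a reference.
3. For each ligand, calculate the knockdown-to-control ratio within each donor. Analyze the log ratios and give a confidence interval.
4. Take an increase as support for sequestration. A measurable, unchanged level points to a small bound pool or quick removal of the freed ligand. If values fall below detection, use a more sensitive assay.

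Go ahead with the paired comparison you proposed.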